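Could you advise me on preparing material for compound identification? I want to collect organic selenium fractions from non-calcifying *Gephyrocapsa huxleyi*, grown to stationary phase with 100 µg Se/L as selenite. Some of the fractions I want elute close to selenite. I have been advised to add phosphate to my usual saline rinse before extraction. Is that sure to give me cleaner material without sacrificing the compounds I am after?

Yes. For this alga under these conditions, phosphate washing lowers extract selenite and largely preserves organic selenium. Your usual rinse would leave more selenite to spill into neighboring fractions. Expect a smaller peak, with some selenite remaining.

Collect the cells by spinning for 20 minutes at 5,700 × g and 4 °C. Don't substitute GF/C filtration, which can leave several times as much selenite despite further rinsing. Make up 0.6 M NaCl with 2.38 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, and chill it on ice. Suspend the pellet in this, centrifuge for 10 minutes at 3,800 × g and 4 °C, and pour off the supernatant. Do that three times altogether.

Verify the residual peak by standard addition and describe it as putative, wash-resistant selenite. The portion removed probably comes from medium and cell surfaces, but washing cannot establish that, so include saline-only values if you later report internal selenite or an organic percentage. For your fraction collection, go ahead with the three phosphate washes.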